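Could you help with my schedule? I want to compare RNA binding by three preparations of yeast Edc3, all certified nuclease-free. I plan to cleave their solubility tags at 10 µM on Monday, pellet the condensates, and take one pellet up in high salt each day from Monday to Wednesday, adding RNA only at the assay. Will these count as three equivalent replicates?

Most people would fear for the RNA probe, but your preparations are nuclease-free.

The unequal waiting matters more. Unstabilised material goes on converting, so the longest-held sample retains least of its original form. In drug analysis, a fragile metabolite can disappear over a long plasma workup, probably by turning into another. Your pellets probably mature meanwhile, so poorer recovery on Wednesday could pass for a weaker preparation.

Even Monday's will disappoint, because Edc3 condenses below 1 µM and resists salt and glycerol. Arginine dissolves it, at lower concentrations after an hour than after a day. Screen 0 to 750 mM pH-adjusted arginine on fresh condensates and pick the lowest giving nearly complete recovery. Then cleave each replicate on its own assay day, dissolve it within the hour, and match residual arginine across the binding reactions.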